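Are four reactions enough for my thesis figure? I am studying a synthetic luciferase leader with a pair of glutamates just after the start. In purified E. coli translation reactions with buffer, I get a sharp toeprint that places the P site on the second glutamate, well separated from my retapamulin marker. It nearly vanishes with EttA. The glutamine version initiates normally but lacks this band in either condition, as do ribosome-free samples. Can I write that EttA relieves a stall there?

Yes. Those four reactions and their controls support that reading.

The deciding observation is the sharp band with buffer. A simple comparison with and without EttA can fail when an acidic peptide destabilises the ribosome, because complexes that come off the RNA leave nothing to detect. People then use EttA-EQ2, which cannot hydrolyse ATP, to hold ribosomes at the hidden site. Your complex survives long enough to stop reverse transcriptase unaided, so trapping is unnecessary.

Show the four lanes together with the initiation marker, ribosome-free samples and a sequencing ladder. Label the toeprint and the P-site codon 15 to 16 nucleotides upstream. Check that loading is comparable and that the pattern repeats. In the legend, explain that loss of the band on the glutamine template ties it to the motif, while its clearance by EttA indicates rescue of a stable stall.

Avoid blaming the second glutamate specifically, since the residue responsible need not be the one in the P site. Single substitutions in your luciferase reporter would test that.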